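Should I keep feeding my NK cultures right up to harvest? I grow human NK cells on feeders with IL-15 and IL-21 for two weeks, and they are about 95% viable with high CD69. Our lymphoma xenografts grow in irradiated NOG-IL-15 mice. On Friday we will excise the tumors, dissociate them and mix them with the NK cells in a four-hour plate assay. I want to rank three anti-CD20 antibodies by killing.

Yes, keep your normal feeding schedule. Withdrawing cytokines for the last two to four days is useful when expanded NK cells will be injected into irradiated IL-15 transgenic mice, where their activation can bring on rapid weight loss. Your mice only provide the targets. The NK cells stay in a plate, so no animal is exposed to them.

Harvest, wash and count them on Friday, then test all three antibodies at matched concentrations and effector-to-target ratios. Include target-only, antibody-only and NK-only wells, and choose a ratio at which background killing leaves room to see differences.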